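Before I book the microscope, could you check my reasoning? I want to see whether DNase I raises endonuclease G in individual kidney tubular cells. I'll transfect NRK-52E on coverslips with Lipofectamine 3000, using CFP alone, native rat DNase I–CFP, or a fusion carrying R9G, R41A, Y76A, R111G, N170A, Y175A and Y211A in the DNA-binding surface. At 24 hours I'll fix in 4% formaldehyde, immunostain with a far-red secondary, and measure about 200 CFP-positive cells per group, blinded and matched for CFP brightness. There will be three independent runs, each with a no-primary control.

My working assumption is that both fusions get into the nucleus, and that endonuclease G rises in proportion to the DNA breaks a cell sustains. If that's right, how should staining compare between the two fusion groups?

Your comparison depends on the two fusions making different numbers of breaks at equal CFP brightness. The mutant retains its catalytic histidines, so some residual cutting is conceivable. However, it loses seven residues that grip and position DNA, and under your proportional model it would need a substantial fraction of native activity to close the gap. That is very unlikely.

Brightness matching also may not cancel selection between groups. Native DNase I could make the most damaged cells detach before fixation, leaving you the milder responders. This would shrink the difference, but erasing it would require losing nearly every responding cell. Rounding of damaged cells could push mean intensity the other way, so use background-subtracted, integrated whole-cell signal. Transfection stress and the tag are shared, and CFP should contribute essentially nothing in far-red.

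On your assumptions, native DNase I–CFP cells should stain more strongly for endonuclease G than mutant cells, which should sit at or near the CFP-only level. Expect basal staining in both of those groups, and a tendency for staining to rise with CFP brightness mainly in the native group. I would go ahead and book the microscope.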